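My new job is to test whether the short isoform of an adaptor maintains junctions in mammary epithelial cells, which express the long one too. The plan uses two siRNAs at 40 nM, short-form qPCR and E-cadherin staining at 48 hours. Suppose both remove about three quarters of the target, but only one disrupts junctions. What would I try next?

I'd be calling two treatments equivalent after looking at only part of what the gene makes. Treatments that agree on their intended target can differ in what they do to its relatives. Compensation might contribute, as might indirect off-target effects.

The unwatched relative here is the long form. Were it raised in one culture and lowered in the other, I could be discarding an informative siRNA as faulty.

Isoform-specific siRNAs frequently shift their siblings, each in its own reproducible direction, and mostly by less than the target. So next I'd assay short, long and a shared region for both siRNAs and two new ones, in three independent transfections with duplicate non-targeting controls. Then I'd line up junction scores against each level and the short/long ratio. If disruption appears only when the long form drops, I can't blame the short form alone. If it follows none of them, an off-target effect becomes my leading suspect.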